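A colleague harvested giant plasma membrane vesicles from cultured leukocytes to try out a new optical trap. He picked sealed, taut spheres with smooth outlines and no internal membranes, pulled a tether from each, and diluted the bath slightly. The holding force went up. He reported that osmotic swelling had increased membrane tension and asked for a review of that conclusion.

Tether force arises because drawing membrane into a tube works against tension and bending stiffness. On intact leukocytes, opening folds can keep that force steady during mild swelling, though accounts vary between groups and each preparation deserves checking. His vesicles were already taut and contained no spare membrane, so incoming water had to stretch them. His reading is right, and the measured force supports it directly. He should square each after-to-before force ratio to report the tension ratio, assuming unchanged bending rigidity, and confirm that the vesicles stayed sealed.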